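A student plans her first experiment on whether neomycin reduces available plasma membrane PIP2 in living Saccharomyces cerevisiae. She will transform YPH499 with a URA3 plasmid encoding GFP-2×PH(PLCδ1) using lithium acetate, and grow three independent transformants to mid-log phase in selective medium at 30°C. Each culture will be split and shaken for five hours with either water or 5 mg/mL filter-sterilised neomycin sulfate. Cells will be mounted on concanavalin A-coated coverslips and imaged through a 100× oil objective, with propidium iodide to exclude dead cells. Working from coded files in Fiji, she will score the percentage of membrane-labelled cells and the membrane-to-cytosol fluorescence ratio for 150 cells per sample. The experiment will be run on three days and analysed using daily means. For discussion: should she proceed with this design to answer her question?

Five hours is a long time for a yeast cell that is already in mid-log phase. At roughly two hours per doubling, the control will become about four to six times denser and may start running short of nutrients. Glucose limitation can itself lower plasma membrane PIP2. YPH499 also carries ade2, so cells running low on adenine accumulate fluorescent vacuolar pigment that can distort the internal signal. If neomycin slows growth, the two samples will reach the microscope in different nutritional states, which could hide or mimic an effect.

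Diluting into fresh, adenine-rich medium deals with that. The larger question is whether a tightly binding tandem probe will let go while PIP2 is at its normal level. Competition makes failure possible, but only experiment supplies the answer: in the limited data available, the reporter stays on the membrane through five hours of 5 mg/mL neomycin, even as PIP2 signalling is disturbed. Her design risks a false negative, probably because the probe outcompetes the drug.

The smallest useful check has four groups, and she should run it in place of her two. Give the reporter strain either galactose-inducible myristoylated p110α, which consumes part of the PIP2, or its kinase-dead version. Grow in raffinose, dilute, and induce with 2% galactose for five hours with water or 5 mg/mL neomycin, scoring 150 cells per sample as planned.

A larger drop in labelled cells with active enzyme supports reduced availability. If the enzyme alone leaves labelling full or abolishes it, induction needs adjusting. If labelling is intermediate and neomycin adds nothing, she has a much more meaningful negative.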